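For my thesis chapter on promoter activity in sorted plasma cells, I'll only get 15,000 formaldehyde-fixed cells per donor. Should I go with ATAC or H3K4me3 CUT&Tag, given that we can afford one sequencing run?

I'd choose H3K4me3 CUT&Tag, provided the fixation is light. It addresses promoters directly, works well at 15,000 cells and needs only about 5 million read pairs per donor, against 30 to 50 million for ATAC. Many promoters also stay accessible when silent, although H3K4me3 marks poised ones too, so neither assay directly measures transcription.

Find out exactly how the cells are fixed. Around 0.1% formaldehyde for two minutes suits CUT&Tag, whereas 1% for ten minutes can cut yield substantially, and the 4% often used for intracellular staining could defeat either assay.

I'd set it up this way:

- Rehearse on 15,000 spare B cells or a myeloma line, fixed and sorted identically, with an IgG control and an unfixed comparison.
- Sort into coated low binding tubes and capture on concanavalin A beads, avoiding spins where possible.
- Use an antibody validated for CUT&Tag at 1:50 to 1:100 overnight at 4°C, followed by secondary antibody and pA-Tn5. Keep 300 mM NaCl during Tn5 binding, washes and the hour of tagmentation at 37°C to limit tagging of open chromatin.
- Reverse crosslinks with SDS and proteinase K, for several hours to overnight at 65°C if fixation was heavier, then purify the DNA.
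- Start PCR with the 72°C gap fill and use about 13 to 15 cycles.

Before committing the run, look for a nucleosomal ladder with little product from IgG, and check by qPCR that active promoters are enriched over a gene desert. Balance donor groups across preparation batches. In the data, expect strong peaks at XBP1 and PRDM1 and a weak one at PAX5.

ATAC with crosslink reversal is better if you also need enhancers and transcription factor motifs, or if the pilot shows that fixation has spoiled antibody binding. For ATAC on cells fixed in 1% formaldehyde, tagmenting at 55°C for 30 minutes can give stronger promoter signal than the usual 37°C. Plasma cells may differ, so compare both on spare cells by qPCR, and budget for half or more of the reads being mitochondrial.

H3K27ac tracks activity more closely but gives weaker libraries. I wouldn't split each donor's cells between assays, and would use public plasma cell RNA-seq to support the interpretation.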